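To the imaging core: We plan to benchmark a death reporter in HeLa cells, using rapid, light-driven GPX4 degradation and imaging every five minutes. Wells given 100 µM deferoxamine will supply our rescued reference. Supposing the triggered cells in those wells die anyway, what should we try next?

Reply: Your reference relies on something added outside a cell acting inside it. A compound that enters poorly can look ineffective even when its target matters. In lipid-deficient worms, a fatty acid can fail to restore development while its methyl ester works, possibly because the ester crosses membranes better.

Deferoxamine enters poorly and probably misses the iron that triggered cells use, so you could wrongly blame your reporter for detecting iron-independent death.

It can spare neighbors without saving triggered cells, even after hours of pretreatment. Labs differ on this, so compare it with membrane-permeable 2,2′-bipyridyl at 100 µM, added about 30–60 minutes before illumination and left in. Include 0.1% DMSO and unlit bipyridyl controls, and score triggered cells separately. If bipyridyl protects them, make it your reference.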